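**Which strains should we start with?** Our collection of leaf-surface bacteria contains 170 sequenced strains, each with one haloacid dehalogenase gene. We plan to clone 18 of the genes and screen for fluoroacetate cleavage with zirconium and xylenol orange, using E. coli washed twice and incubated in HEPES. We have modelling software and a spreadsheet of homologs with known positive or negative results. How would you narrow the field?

**Best answer:** People will warn you about phosphate upsetting that dye assay, but your HEPES washes deal with it. The larger risk is dropping nine candidates in ten on a prediction. When a trait is shaped by residues throughout a protein, a shortcut that inspects one spot may fit a few familiar cases yet misjudge the rest. If you use your software to compare active sites, useful strains could stay in the freezer for good.

For haloacid dehalogenases, simulated halide-pocket tightness fails to distinguish defluorinators, as does position in the phylogeny. Specificity is partly encoded elsewhere, notably at the C-terminus.

Your spreadsheet offers a sounder ranking, although one with little prospective validation. Align its proteins and yours at full length, train a 1,000-tree random forest on the known results, and confirm that it can predict entire clusters left out of training. Then clone about fourteen dissimilar candidates, provisionally favouring probabilities above 0.8, and four with lower scores. Run chloroacetate alongside, measured by ion chromatography because the dye won't report chloride, to recognise inactive protein, and retrain once hits are confirmed.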